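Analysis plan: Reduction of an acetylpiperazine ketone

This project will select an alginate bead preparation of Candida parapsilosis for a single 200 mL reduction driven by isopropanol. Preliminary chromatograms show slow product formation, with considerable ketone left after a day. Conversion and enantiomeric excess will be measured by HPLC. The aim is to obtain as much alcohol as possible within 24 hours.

Zinc-gelled beads will be the lead candidate, because defaulting to calcium can sacrifice substantial conversion on slow ketones, including amines. Matched batches will be cured for 12 hours in 2% w/v zinc chloride or calcium chloride, washed, and compared fresh on the target at 2, 4, 8 and 24 hours. An easy surrogate would conceal the difference. Zinc beads remain effective despite that cure, and their poorer durability matters only with repeated reuse. Since the evidence is confined to one strain, we will verify conversion and enantiomeric excess in duplicate before scaling.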